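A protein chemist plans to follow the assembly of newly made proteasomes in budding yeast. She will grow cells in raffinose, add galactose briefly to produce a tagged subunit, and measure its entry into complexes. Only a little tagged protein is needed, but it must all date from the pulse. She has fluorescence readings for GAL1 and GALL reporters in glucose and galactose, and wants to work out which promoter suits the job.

The telling detail is raffinose, which lifts the Mig1 repression present in her glucose readings and leaves Gal80 responsible for silence.

In medium m, steady-state fluorescence is F = A(m) + c·n·s(m)/(μ + δ). Here A is autofluorescence, c is brightness, n is copy number, s is synthesis per copy, μ is growth rate and δ is degradation rate.

Induced synthesis appears nowhere in the raffinose equation, so weakness cannot establish tightness. Indeed, GALL is about 50-fold weaker induced but leakier in raffinose, probably because truncation breaks the Gal4 site pair that Gal80 needs for full inhibition.

To isolate basal synthesis, fix n at one by verified integration and fix c by using one reporter. Omit degrons, since large δ buries the signal under A. Measure A with reporter-free cells in each medium. Scaling to a common reference then gives:

Leak = [F(candidate, raffinose) − A(raffinose)] / [F(GAL1, fully induced) − A(galactose)].

She should start with GAL1, limit output by shortening the pulse, and confirm that tagged subunit is undetectable beforehand, since constructs can differ.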